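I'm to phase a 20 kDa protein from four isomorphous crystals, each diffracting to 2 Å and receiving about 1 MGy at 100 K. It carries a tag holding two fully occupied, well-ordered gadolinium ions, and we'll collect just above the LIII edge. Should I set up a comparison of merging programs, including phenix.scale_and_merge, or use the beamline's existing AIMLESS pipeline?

Radiation damage comes to mind first, but that dose is low for frozen crystals. What makes me pause is extracting a difference signal from several pooled samples. Scaling always leaves some error, which matters if the difference is no bigger. In multi-crystal sulfur SAD, the signal is only about 1%, and that is probably why local scaling with anomalous weighting can succeed where AIMLESS fails.

Gadolinium at this edge has an f″ of well over ten electrons, against less than one for sulfur. Two ions in so small a protein should give Bijvoet differences of around 10% or more, far above ordinary scaling errors. Conventional merging routinely handles such signals.

I'll take the existing pipeline. I'll index the four sets consistently, merge in AIMLESS with Friedel mates separate, search for the gadolinium sites in SHELXD, and continue to density modification and building.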